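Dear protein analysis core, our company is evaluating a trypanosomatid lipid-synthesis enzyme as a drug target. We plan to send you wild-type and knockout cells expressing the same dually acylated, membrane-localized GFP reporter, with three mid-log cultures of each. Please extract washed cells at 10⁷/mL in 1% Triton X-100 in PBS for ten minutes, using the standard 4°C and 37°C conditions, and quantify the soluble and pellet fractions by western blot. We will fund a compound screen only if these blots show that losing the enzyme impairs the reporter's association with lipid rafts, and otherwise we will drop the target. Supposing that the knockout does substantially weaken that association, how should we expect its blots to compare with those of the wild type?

The textbook expectation is that wild-type reporter stays in the pellet at 4°C and dissolves at 37°C, while knockout reporter is already soluble at 4°C. That assumes resistance to cold detergent tracks raft association in the living cell.

The temperature pair comes from mammalian membranes, and even there chilling and Triton promote lipid ordering. Trypanosomatids have different sterols and sphingolipids, and their commonly cultured insect stages grow near 27°C. A reporter with two saturated anchors could associate weakly with rafts during growth yet still be captured by ordered lipid at 4°C. At 37°C, both strains may be past the point of solubilization. The two conditions could thus lie on either side of the informative range.

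Could other features rescue or undermine the comparison? The large detergent excess makes extraction stringent, but does not prevent cold-induced ordering. Cytoskeletal trapping could put reporter in the pellet, although release at 37°C would argue against it. Three cultures improve precision but cannot reveal a difference that both conditions conceal. A severe loss of order-forming lipid could show at 4°C, but substantial weakening need not go that far.

The best expectation is therefore that the blots may look much alike, with substantial pellet signal in both strains at 4°C and mostly soluble reporter in both at 37°C. The defect is more likely to appear as knockout reporter dissolving at a lower intermediate temperature. Confidence in that exact pattern is only moderate, since the affected lipid is unspecified, but it is high that matching blots would not exclude the defect.

The target should not be dropped on these two conditions alone. Split each culture across 4, 12, 20, 27 and 37°C, and base the funding decision on whether the knockout's pellet fraction, as a share of total reporter, falls earlier along that series.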